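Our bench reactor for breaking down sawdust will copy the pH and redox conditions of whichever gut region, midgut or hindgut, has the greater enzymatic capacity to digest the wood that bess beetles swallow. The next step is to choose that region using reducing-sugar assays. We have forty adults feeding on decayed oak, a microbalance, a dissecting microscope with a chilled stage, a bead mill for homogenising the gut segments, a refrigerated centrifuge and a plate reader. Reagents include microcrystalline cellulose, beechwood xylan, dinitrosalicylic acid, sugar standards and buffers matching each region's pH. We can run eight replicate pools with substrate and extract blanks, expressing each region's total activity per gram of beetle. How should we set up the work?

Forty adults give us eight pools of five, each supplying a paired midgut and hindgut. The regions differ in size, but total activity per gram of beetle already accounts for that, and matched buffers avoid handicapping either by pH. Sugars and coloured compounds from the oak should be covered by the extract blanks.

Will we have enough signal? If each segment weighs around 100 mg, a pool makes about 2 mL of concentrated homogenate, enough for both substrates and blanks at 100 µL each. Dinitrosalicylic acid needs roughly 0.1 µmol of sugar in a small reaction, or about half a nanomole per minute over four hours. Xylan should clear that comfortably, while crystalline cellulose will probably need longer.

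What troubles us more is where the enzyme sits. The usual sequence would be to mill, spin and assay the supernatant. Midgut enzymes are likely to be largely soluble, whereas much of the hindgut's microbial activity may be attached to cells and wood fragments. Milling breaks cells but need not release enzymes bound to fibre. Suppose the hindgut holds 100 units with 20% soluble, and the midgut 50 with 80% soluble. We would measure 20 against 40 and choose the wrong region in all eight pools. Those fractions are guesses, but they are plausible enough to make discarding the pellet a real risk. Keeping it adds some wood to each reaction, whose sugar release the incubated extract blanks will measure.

That covers activity we might lose, but would we also count activity that never meets the wood? Swallowed particles stay in the lumen, and in the midgut a peritrophic membrane normally separates them from the epithelium. Milling an intact segment adds enzymes from in and on the wall. We cannot predict their share, but if it is larger in the midgut, it could reverse the ranking, and dividing by beetle mass would not correct it.

We will therefore weigh the beetles, slit each segment in its own cold buffer, open the peritrophic membrane where present, and rinse out the contents without scraping. Fluid and all wood particles go into one tube and the wall into another, before any milling. We will assay both as uncentrifuged slurries against each substrate, with incubated blanks, and spin only after stopping the reactions. The reactor will copy the region with the higher luminal total per gram of beetle across the eight paired pools, with wall activity reported separately.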